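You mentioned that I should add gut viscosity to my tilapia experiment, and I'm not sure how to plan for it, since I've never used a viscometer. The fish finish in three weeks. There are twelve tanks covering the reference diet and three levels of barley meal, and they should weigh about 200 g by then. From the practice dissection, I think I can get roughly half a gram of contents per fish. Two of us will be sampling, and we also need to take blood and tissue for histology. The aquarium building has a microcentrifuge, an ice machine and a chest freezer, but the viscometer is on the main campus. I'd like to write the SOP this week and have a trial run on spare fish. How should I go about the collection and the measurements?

Spin the digesta fresh on site and measure the supernatant on campus the same day. Freezing can hide barley's whole effect, probably by taking beta-glucan out of solution, so keep it as a fallback, and freeze only supernatant. After thawing, read one portion unheated and another after 10 minutes sealed at 80°C and cooling. Heat reference samples too, since they can also thicken. Heated readings may not match viscosity in the fish.

Stagger feeding so every tank is sampled at the same interval after a meal, around four to six hours, with diets in randomised order. Six tanks a day is manageable. One person bleeds while the other dissects, fixes an unsqueezed piece for histology and gently strips a defined intestinal segment into a tube on ice. Keep out blood, water and scraped mucus.

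Pool four to six fish per tank, since tank is your replicate. Spin at about 12,000 g for five minutes and carry the supernatant on ice. Expect roughly 1 mL from 2 to 3 g.

Ask now which viscometer it is: a cone-plate typically needs 0.5 mL, whereas ordinary spindles need far more. Check it against a standard, equilibrate each sample for a minute at tank temperature, and read after 30 seconds at one common shear rate, keeping torque within 10 to 100%. Report mPa·s, temperature and shear rate.

For the trial run, feed spare fish the reference and highest barley diets for several days. Use them to confirm yield, choose a speed that suits both extremes, and compare prompt, delayed and frozen readings, the last with and without heating.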